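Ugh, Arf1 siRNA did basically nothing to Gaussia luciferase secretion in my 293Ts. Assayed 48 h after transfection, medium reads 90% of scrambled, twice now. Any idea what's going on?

My best bet is redundancy. Losing Arf1 alone often leaves bulk secretion largely intact because other Arfs, particularly Arf4, cover for it. Two other causes are worth checking, though.

- You may be measuring old luciferase. Gaussia is stable in medium for days, so anything secreted before Arf1 ran down masks a later defect. If you haven't been changing the medium, fix this first. Wash twice, add fresh medium and sample at 1, 2 and 4 h, going gently because 293Ts lift easily.
- The knockdown may be incomplete. Blot with an Arf1-specific antibody, since pan-Arf antibodies can hide depletion, or use qPCR, aiming for at least 80% loss. If it's poor, reverse transfect two independent siRNAs separately at 10 to 20 nM and wait 72 h. If the reporter is transient, add it 24 h before the assay.

I'd sort these out on one plate with scrambled, Arf1, Arf4 and Arf1 plus Arf4 siRNAs, keeping total siRNA constant and saving wells to check knockdown. Include scrambled cells given brefeldin A at 5 µg/ml, added 30 min before the wash and kept on throughout. Read both medium and lysate and compare the fraction secreted, which corrects for cell number and expression. Dilute samples into the linear range, as Gaussia easily saturates a reader.

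Brefeldin A should cut secretion sharply. If it doesn't, suspect carryover, saturation or leakage from dying cells. If Arf1 alone now shows a defect, accumulated reporter was probably hiding it. If Arf1 is well depleted but only the double knockdown inhibits, you have redundancy and your 90% is real. Check viability in the double, since it can be toxic.

Normal secretion doesn't rule out a sorting defect, because cargo can still leave the Golgi in microtubule-dependent tubules when the Arf1 effector AP-1 is missing. This may not apply to Arf1 knockdown or Gaussia, but if sorting is your interest, compare scrambled and knockdown with and without 10 µM nocodazole, from 4 h before the wash onward. A larger relative defect in nocodazole would suggest such a bypass.

If you just need to block Arf-dependent secretion, fall back on golgicide A at 10 µM or overnight expression of dominant-negative Arf1 T31N. Neither shows a requirement for Arf1 specifically, because both act through exchange factors that other Arfs share.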